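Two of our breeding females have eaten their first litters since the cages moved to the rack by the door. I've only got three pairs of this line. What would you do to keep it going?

I'd move the cages back today, or to the quietest spot available, and keep the pairs together. Noise, vibration and light from the door are the likeliest trigger. First-time mothers also often lose a litter and then rear the next perfectly well, so the line has a good chance.

1. Give each cage a shelter, about 8 to 10 g of nesting material and breeder chow.
2. Expect new litters as soon as three weeks after the losses, because females often mate just after giving birth. Change cages a few days before they are due, then leave them unopened for the first five to seven days, checking through the wall. Carry over the old nest at changes.
3. Set up two or three foster pairs now, ideally CD-1, timed to deliver with or just before yours. If pups are scattered, cold or lack milk spots, warm them, rub them in the foster nest's bedding and swap them for some of her own. A different coat colour makes them easy to identify.
4. Breed any spare carriers, or rotate your males through young wild-type females of the same background. Extra heterozygotes cost you a generation but protect the allele.
5. Use the first surviving pups as breeders before taking any for experiments, and build up to five or six pairs of staggered ages.

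The next litters should tell you the cause. If they survive, it was disturbance or inexperience. If they die with empty stomachs despite the quiet, suspect poor mothering or lactation, and foster at birth or use wild-type mothers. If they die with a good foster mother too, suspect the pups' genotype, since mothers eat pups that have already died. Genotype any remains and involve your vet at that point.

With only three pairs, I'd also book sperm freezing now, ideally from two carrier males once they can be spared, and check whether the originating lab or a repository could resupply you.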